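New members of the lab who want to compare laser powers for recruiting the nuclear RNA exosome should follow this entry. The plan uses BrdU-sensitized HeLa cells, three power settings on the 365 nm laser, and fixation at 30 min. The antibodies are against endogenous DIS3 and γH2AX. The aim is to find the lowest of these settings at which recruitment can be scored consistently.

A power chosen after hastily copying the EXOSC10 protocol would be calibrated for drug-treated cells, to no purpose. That protocol includes 1 h of 40 nM actinomycin D because EXOSC10 crowds into HeLa nucleoli and its stripes are hard to image. The nuclease stained here is DIS3, which forms clear stripes without such help, so the ordinary procedure is right.

1. Sensitize all dishes with the same BrdU treatment, so that laser power is the only variable.
2. Irradiate one dish at each setting with no actinomycin D. Leave some nuclei unirradiated to show the normal DIS3 pattern.
3. Fix each dish 30 min after irradiation, so that all have equal time for recruitment.
4. Stain for DIS3 and γH2AX. The latter identifies damaged tracks independently of the protein being scored.
5. Keep the imaging settings constant, and calculate the percentage of γH2AX stripes that contain DIS3 so that the dishes can be compared.
6. Repeat on fresh preparations, and adopt the lowest power that consistently gives clear DIS3 stripes.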